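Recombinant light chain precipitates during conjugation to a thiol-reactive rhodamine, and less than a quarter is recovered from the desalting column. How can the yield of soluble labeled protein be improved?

The likeliest cause is aggregation driven by the hydrophobic dye, so label under denaturing conditions and refold afterward. Reduce the protein, remove the reductant, and label at about 1 mg/mL in 6 M guanidine hydrochloride, pH 7.2. Add 1.5 to 2 dye equivalents per cysteine slowly with mixing, keeping DMSO below 5%. Quench with DTT after about two hours for a maleimide, or longer for an iodoacetamide.

Desalt while still in denaturant, then dialyze at 0.2 to 0.5 mg/mL into cold buffer containing 100 to 200 mM KCl, 2 mM magnesium chloride and 1 mM DTT. Existing pellets can often be redissolved and refolded this way.

If it still precipitates, check for overlabeling by mass spectrometry. If labeling is correct, switch to a sulfonated dye.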